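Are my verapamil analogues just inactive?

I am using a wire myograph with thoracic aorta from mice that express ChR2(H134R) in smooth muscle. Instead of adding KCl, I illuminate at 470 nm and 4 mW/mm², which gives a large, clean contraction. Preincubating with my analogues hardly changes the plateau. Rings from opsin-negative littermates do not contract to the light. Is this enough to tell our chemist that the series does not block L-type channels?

Best answer: No. At that brightness, expect most of the force to survive even complete L-type block. The likely explanation is calcium flowing through ChR2 itself, though this rests on pharmacology. Prolonged strong light also alkalinizes ChR2-expressing cells. Littermates without the channel show neither effect.

Find out where your assay can detect a known blocker:

1. Calibrate irradiance at the ring, then record seven-minute contractions between 0.01 and 7 mW/mm², including plenty below 0.2.
2. Run the series again with 1 µM nifedipine, making sure it virtually eliminates a KCl contraction.
3. Fit each series to T = Tmax/[1 + (EL50/I)^s], where I is irradiance, EL50 its half-maximal value, and s the slope.
4. Find the brightest light at which 1 − T(nifedipine)/T(control) is still at least 0.95, and stay beneath it.

You may end up near 0.05 mW/mm², with roughly a third of maximal force. Accept that smaller response, and go above 0.1 only with evidence that intracellular pH holds steady.

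Retest your analogues on fresh rings, dimming further if the nifedipine control still contracts appreciably. Verify any hits against calcium currents.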